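Cloning amplified transcripts is meant to reveal which sequence a plant gene expresses. I read that duplicated first exons can give two transcripts that amplify unequally, probably because their leaders differ. The minor one can then win in every replicate, until someone changes the forward primer.

My other reading concerned genotyping by melting short PCR products. A variant beneath a primer can make a heterozygote resemble a homozygote, probably by handicapping one chromosome during amplification. I take from both that a sequence can be plentiful in the sample and nearly missing from the readout.

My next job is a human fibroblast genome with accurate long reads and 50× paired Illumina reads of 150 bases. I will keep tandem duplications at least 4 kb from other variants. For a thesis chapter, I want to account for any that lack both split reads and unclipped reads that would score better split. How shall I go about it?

I too would be judging the input by what survives processing, and survival can depend on sequence. My junction is the losing transcript or handicapped chromosome, while reads from the other repeat copies keep depth looking healthy. If I wrote "no novel junction" for each, I would overstate repeat identity. But I have no locus-specific primer to swap, and no grounds to blame PCR, so my second view must come from the long reads.

The fact to remember is that roughly three quarters of these duplications have junctions short reads could distinguish, but very few correct reads across them, probably from poor sequencing. I will assemble each allele with 2 kb flanks, insisting on three closely matching spanning reads and no leftover variants, since consensus errors would imitate both novelty and bad sequencing. I will score what fraction of 150-base breakpoint windows favour the duplication-edited reference, and count perfect Illumina crossings against those at supported duplications. Below 0.3, I will call the junction uninformative. At 0.5 or more with under five crossings, I will record probable poor sequencing.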